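Many procedures improve as you intensify them, and then get worse, because the added force starts something you never asked for.

Consider spinning blood to measure the plasma lipid sphingosine 1-phosphate. A gentle spin leaves platelets, which carry the lipid and inflate the reading. A moderate spin clears most of them. Spin longer and harder, though, and the reading creeps up again, possibly because squeezed red cells release their own supply.

Now let's turn to teeth.

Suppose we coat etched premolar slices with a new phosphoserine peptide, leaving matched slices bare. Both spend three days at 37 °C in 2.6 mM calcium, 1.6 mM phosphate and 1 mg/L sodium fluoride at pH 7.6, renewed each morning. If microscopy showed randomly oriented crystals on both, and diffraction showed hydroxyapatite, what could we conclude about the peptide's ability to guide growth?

Notice that we have tried just one setting, a forceful one, at which an unwanted process may dominate what we see. Supersaturation corresponds to the spin, and mineral that probably precipitates by itself corresponds to the extra lipid. The mechanisms are unrelated, and so are the sizes of the errors. The blood reading shifts slightly, whereas here the whole effect of a good template can vanish. Calling the peptide inactive could be a false negative. Diffraction doesn't help, since disordered hydroxyapatite gives peaks too.

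We could conclude only that this buffer gave no ordered growth, and trace fluoride never guaranteed any. Before rejecting the peptide, repeat the test in something that deposits slowly, such as artificial saliva, changed daily for about six days. Include bare and unmodified-peptide slices, which should gain little mineral. Then look for aligned rods continuous with the enamel, and test hardness by nanoindentation.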